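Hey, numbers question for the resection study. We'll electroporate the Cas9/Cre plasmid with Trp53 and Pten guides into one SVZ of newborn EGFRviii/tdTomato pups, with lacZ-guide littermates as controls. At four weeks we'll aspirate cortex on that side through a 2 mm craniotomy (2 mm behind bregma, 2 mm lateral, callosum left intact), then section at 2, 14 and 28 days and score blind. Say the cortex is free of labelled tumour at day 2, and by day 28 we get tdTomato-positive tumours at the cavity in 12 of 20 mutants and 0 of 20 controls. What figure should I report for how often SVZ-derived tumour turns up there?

The first thing I would consider is distance. A cavity at those coordinates lies fairly close to the lateral ventricle, so a tumour expanding from the SVZ could reach it without any long-range attraction to the wound. That could matter a great deal for a claim that surgery recruits cells, which would need unresected mutants for comparison. It does not change your count, though, because a tumour arriving by a short route is still SVZ-derived and still at the cavity.

The other question is whether tdTomato identifies the source. Neonatal electroporation targets cells lining the ventricle, and some of their glial descendants can enter the cortex before four weeks. Clear sections at day 2 argue against a residual tumour mass, although they come from different animals and cannot exclude scattered labelled cells. Those cells would still descend from the electroporated zone, so this affects when they arrived rather than their lineage. To undermine the origin claim, you would need substantial direct electroporation of cortical cells, which is unlikely with plasmid delivered into the ventricle. The tumour-free controls also argue against labelled wound gliosis being scored as tumour.

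Report 60%: tdTomato-positive, SVZ-derived tumour was present at the cavity by day 28 in 12 of 20 mutants (exact 95% confidence interval about 36–81%), compared with 0 of 20 controls (about 0–17%). This takes the 20 to be the mutants assigned to the day 28 endpoint, with animals sectioned at days 2 and 14 reported separately. Describe it as the incidence at this site and time in this model, without implying that resection caused the tumours or that the cells travelled far.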